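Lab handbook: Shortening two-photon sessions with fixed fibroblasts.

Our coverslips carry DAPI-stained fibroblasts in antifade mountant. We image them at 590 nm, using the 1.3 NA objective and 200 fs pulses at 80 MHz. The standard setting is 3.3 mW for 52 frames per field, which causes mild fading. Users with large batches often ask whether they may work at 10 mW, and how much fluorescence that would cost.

Most users first cube the power ratio and predict 27-fold faster fading, which probably overstates it for this preparation.

1. Expect 3–9-fold faster fading, because DAPI's bleaching exponent here is probably between 1 and 2.
2. Start with eight frames, because signal follows an exponent near 1.7. Bleaching per image should stay roughly unchanged.
3. Allow 1.4 times the usual dose, or 1.8 if signal rises only fivefold, because saturation demands extra frames.
4. Compare fading rate divided by signal on fresh fields at three powers, because these estimates are only lightly tested.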